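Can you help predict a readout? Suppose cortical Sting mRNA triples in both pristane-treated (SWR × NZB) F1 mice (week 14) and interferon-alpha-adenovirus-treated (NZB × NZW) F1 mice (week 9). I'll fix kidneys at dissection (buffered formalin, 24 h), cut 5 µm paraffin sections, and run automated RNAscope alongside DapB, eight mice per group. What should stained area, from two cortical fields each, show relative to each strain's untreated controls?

The extra transcripts must survive dissection and fixation, remain accessible in the section, and produce dots that add to the measured area.

RNA loss in one model could hide its induction, and DapB would not reveal this because it reports only background. However, erasing a threefold rise would require treated kidneys to lose about two-thirds of their detectable signal relative to their own controls. Immediate fixation for 24 hours in buffered formalin is standard for RNAscope, whose multiple short probe pairs tolerate partial fragmentation. Losses shared within a strain largely cancel in the ratio, so a false difference between models is unlikely.

At imaging, neighbouring dots can merge, especially in infiltrates rich in Sting-expressing cells, making area rise less than transcript number. This could compress the increase, but abolishing it would require nearly all the extra transcripts to fall on already stained pixels, which is implausible in mostly unstained cortex.

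Two fields may also miss or overrepresent patchy inflammation. Provided they are chosen without regard to staining, this mainly adds scatter among the eight mice and should not remove a change of this size.

Sting-stained area should therefore be clearly higher in both treated groups than in their respective untreated controls, roughly two- to threefold, with DapB near blank. The increase should be broadly similar in the two models, and may reflect both more transcripts per cell and more Sting-expressing cells.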